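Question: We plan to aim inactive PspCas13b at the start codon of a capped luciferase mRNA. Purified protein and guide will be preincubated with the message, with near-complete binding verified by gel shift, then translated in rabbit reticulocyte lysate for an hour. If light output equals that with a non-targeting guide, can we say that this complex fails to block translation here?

Best answer: An apparently idle complex always raises the question of whether its parts got to the right place, since undelivered molecules look useless. Location can deceive in leaf cells too, where darkness can halt a chloroplast protein before it reaches its membrane. With Cas13 in mammalian cells, U6 guides mostly fail to leave the nucleus, so a negative blocking result calls for a retest with exported U1 guides.

But that explanation needs a barrier between guide and ribosome, and your lysate has no nucleus. You are pipetting the bound message straight into the translation machinery.

Read the assay in the normal way. With replicates and luminescence in the linear range, equal output means that this complex does not measurably block this message under your conditions. Move on to another spacer.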